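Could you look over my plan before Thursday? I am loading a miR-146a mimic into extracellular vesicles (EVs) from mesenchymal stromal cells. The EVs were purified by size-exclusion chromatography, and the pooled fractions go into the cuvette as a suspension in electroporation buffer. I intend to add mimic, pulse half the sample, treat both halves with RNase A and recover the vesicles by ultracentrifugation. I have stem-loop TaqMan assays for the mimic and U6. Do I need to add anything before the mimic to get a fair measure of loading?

The usual approach is to add mimic directly, and it falls short when EVs are held on antibody-coated beads. Those beads retain mimic through washing and RNase A, hiding the difference between pulsed and unpulsed samples. They need 5 minutes with 25 µg/mL poly(A) carrier before cargo goes in.

Your vesicles come off a column and are pulsed in free suspension, so there are no beads to block. Go ahead with direct addition. Leave out the carrier, which can lower measured loading in free EVs, possibly by impairing RNA extraction.

Split one EV and mimic mixture, pulse one half, and give both identical digestion, recovery and storage. For each assay, subtract the pulsed Ct from the unpulsed Ct to get ΔCt. Your enrichment is E_mimic^ΔCt_mimic divided by E_U6^ΔCt_U6, with E being that assay's amplification factor per cycle.

Keep the ordinary electroporation precautions. Test the buffer for arcing, and move samples promptly into 5 mM EDTA to limit aggregation. Aggregates can resist RNase and pellet with vesicles, so confirm that detergent plus nuclease removes the signal before calling it encapsulated.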